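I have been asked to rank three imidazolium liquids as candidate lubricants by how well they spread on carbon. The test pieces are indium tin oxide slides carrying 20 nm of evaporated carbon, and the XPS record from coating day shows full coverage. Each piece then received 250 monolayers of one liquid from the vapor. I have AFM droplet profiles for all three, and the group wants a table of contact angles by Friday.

First I need to know what lies under those droplets. Ionic liquids can lift or displace evaporated carbon, and that XPS record predates the liquid. I should expect openings in this coating by roughly 200 monolayers, or 100 with some liquids, so my ranking could partly describe oxide.

I'll inspect the gaps by SEM at 20,000–100,000× for oxide grains and retracted carbon, then check suspect patches for AFM steps near 20 nm. If there is damage, I'll label these angles apparent, repeat at 25, 50, and 100 monolayers, and rank at one dose that leaves all three coatings intact.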